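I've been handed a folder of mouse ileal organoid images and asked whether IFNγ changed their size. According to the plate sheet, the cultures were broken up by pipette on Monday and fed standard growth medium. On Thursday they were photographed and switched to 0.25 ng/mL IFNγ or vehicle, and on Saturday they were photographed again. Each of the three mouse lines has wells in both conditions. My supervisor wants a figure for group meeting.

A quick comparison can mistake the loss of injured fragments for slower growth if IFNγ reaches them just after passaging. Vehicle wells would not expose that mistake, since it takes injury and cytokine together. So I should look at the dates first.

These cultures were split on Monday and first saw cytokine on Thursday. At this dose, 90 minutes of recovery is enough, and they had three days. Exposure then lasted two days, well short of the five that can deplete stem cells. Neither concern applies, and the ordinary comparison is right.

I'll hide the treatment labels and outline viable organoids by the same rule in every image. For each well, I'll divide Saturday's mean area by Thursday's. Then I'll average those fold changes within each line and condition, and divide treated by vehicle. The figure will show one ratio per mouse line, with counts alongside to track survival. If the lines agree on a size difference, I'll report it as an effect of IFNγ on established organoids.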